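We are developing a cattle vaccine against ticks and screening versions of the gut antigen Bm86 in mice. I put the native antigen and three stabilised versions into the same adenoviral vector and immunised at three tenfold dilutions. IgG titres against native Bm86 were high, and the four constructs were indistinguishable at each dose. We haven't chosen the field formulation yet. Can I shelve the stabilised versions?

Keep them until you have compared them as proteins. A potent adenovirus can conceal a better antigen throughout a titration, possibly because dilution leaves fewer transduced cells while each still makes ample antigen.

Give about ten mice per version 5 µg of protein in squalene emulsion, after confirming that native Bm86 gives titres above background but well below your adenoviral ones. Estimate each variant-to-native titre ratio with a confidence interval. Shelve a version only if that interval excludes a useful gain. Any winner still needs testing for protection in cattle.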